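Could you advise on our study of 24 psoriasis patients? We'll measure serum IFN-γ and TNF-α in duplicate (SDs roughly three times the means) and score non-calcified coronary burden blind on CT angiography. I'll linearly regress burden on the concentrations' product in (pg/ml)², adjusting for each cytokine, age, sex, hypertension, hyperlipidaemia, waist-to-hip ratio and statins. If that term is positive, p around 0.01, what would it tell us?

I first want to know which patients determine this coefficient. Concentrations cannot be negative, so an SD three times the mean among 24 people implies extreme concentration in a few. The highest patient must hold at least about 40% of that cytokine's total. Multiplying the cytokines probably makes this worse, especially if the same person is high for both, leaving nearly everyone else clustered near zero.

The model fits ten parameters, leaving 14 residual degrees of freedom, and the two cytokine terms and their product may all hinge on two or three people. Without any synergy, one such patient with heavy plaque for an unrelated reason could generate a positive term. A p of 0.01 would then depend heavily on assuming linearity and normal, equally variable errors at those extremes. With this spread, I'd expect such leverage to dominate.

I also wonder whether the extremes are real. Heterophilic antibodies can inflate both sandwich assays in one serum, and duplicates would agree. That is less certain than the leverage problem, but a single affected sample would suffice, so I'd retest the highest with dilution and blocking reagent.

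The result would most likely tell you that one or a few patients with extreme cytokines have more plaque than the additive model predicts. It would not establish synergy across patients. I'd plot the data, inspect leverage, refit omitting each patient and the top few together, and use centred log concentrations with fewer covariates. An interaction surviving those checks would be a hypothesis for a larger cohort.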